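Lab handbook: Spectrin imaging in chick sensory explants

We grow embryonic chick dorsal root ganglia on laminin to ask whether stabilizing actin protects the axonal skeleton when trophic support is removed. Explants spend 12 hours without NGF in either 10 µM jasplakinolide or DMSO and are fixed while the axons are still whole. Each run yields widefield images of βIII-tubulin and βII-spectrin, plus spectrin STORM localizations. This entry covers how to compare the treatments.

1. Include NGF-fed explants given drug or DMSO for the same time. In mouse sensory axons, this dose keeps most regions periodic but strips spectrin from some stretches, whereas withdrawal disorders spectrin without removing it. That evidence is narrow, so these controls must establish what happens in chick.

2. Choose unbundled distal axons using tubulin alone. Choosing by spectrin hides bare stretches and exaggerates protection. Proximal axons may look poorly periodic even when healthy, so verify your zone in fed explants.

3. Register and threshold the widefield channels, thin tubulin to centerlines, and divide spectrin-positive centerline length by total centerline length. This occupancy shows how much axon retains spectrin. Accept gaps only where tubulin is continuous and focused.

4. Bin STORM localizations at 10 nm, autocorrelate 1,900 nm segments, and average per axon. Subtract the trough near 95 nm from the peak near 190 nm. Calculate this with and without empty segments, because including them makes absence resemble disorder.

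5. Report both numbers, because the drug can improve order while lowering coverage.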